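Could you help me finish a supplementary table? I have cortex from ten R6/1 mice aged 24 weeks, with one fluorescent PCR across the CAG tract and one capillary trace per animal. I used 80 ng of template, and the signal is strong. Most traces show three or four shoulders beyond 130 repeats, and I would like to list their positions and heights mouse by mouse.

First run three to five independent PCRs for every mouse, adding more if they scatter widely. Even at 80 ng, shoulders can move and change height between reactions, possibly because few long templates actually amplify. Reinjecting your existing products cannot reveal this. The evidence is limited, so let your replicates show how much it matters.

Normalize the traces by area, fit Gaussians, and match shoulders within each mouse. List mean positions and heights, standard deviations, and the number of reactions showing each shoulder. If few recur, report the averaged distribution and expanded fraction.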